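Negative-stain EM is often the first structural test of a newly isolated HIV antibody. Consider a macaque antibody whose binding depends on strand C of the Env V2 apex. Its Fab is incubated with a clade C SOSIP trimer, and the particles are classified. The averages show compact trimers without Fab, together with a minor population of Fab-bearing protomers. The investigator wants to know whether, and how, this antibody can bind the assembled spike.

Repeat the experiment with an otherwise stabilized trimer lacking the N156 glycan, provided that loss of this glycan improves neutralization. Loosening the apex seems unwise when protomers are already visible, but opening differs from dissociation. An occluded-open trimer remains assembled, with V3 covered by V1V2, while outward rotation exposes V2 surfaces that neighbors normally block. A closed antigen can therefore give a false negative, and glycan removal can make complexes plainly visible.

**Selecting antibodies.** Look for strand C dependence, strong tier 1 but weak tier 2 neutralization, and a gain without N156, which can approach 100-fold. Reconstruct the Fab-bearing protomers and place them on closed and occluded-open models. Overlap with neighbors only in the closed model strengthens the case. Canonical apex broadly neutralizing antibodies are unsuitable, since they favor closed Env and usually require N156.

**Preparing antigen.** Introduce N156Q and retain N160, which can contribute to recognition. PGT145 affinity followed by size exclusion suits CH505 N156Q carrying a chimeric gp41, E64K and A316W. Some other N156 mutants bind PGT145 poorly and form more non-native particles, for reasons that remain unresolved. Always assay binding first. When it is weak, consider 2G12 affinity and size exclusion for an Env that binds 2G12. Inspect either product by EM for intact trimers before adding Fab.

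**Forming complexes.** Reasonable starting conditions are 10 µg of trimer and 36 µg of Fab in 100 µL, held overnight at 22°C. The mixture is diluted, fixed for five minutes in 0.08% glutaraldehyde, quenched with Tris, concentrated and stained.

**Interpreting maps.** Compare the density with both models, and confirm that the protomer reconstruction shares its epitope and approach angle. The matched parent with Fab tests the glycan's role, while the unliganded mutant tests for spontaneous opening. Bound structures cannot separate capture from induction.

The evidence is limited, and strain effects have not been excluded. After a failure, try another Env background and repeat the antigen checks.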